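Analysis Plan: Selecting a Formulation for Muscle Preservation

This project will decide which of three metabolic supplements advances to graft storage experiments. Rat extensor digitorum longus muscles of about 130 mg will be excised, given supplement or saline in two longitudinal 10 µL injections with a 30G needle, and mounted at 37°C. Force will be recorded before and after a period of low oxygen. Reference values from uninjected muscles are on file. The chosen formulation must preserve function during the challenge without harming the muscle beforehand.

The usual screen would call a formulation harmful if baseline force fell well below the uninjected reference. That could eliminate all three candidates, because two needle passes alone can lower maximal specific force by about 30%. The needle's small cross-section greatly understates this injury, and the saline volume is expected to add nothing detectable. We will therefore proceed as follows.

1. We will first pilot untreated, needle-only and saline groups with equal handling times. Needle-only against untreated will estimate the puncture cost, and saline against needle-only will estimate the fluid cost.

2. We will provisionally expect saline muscles to produce 0.7 of untreated force. Support for that figure is limited, so our measured ratio will replace it.

3. Pass number, length and direction will be fixed. If baselines are too weak to work with, we will try fewer or shorter passes in all injected groups before cutting the volume.

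4. Damage will be assessed at 100–200 Hz, because twitches and low-frequency contractions can miss it.

5. Harm will be judged by comparing each formulation with saline, with a confidence interval. This comparison matters most to the selection. Even a tolerated solution may leave a little under two-thirds of uninjected force, so that level alone will not disqualify a candidate.

6. Protection will be calculated as force after hypoxia divided by the same muscle's post-injection baseline, and compared with the saline value.

7. Absolute specific force will be reported for every group, including untreated muscles. A supplement could improve retention yet leave muscles weaker than if they had never been injected.

Before ranking, we will confirm that untreated muscles reach our usual force and that saline and needle-only values are close. A clear shortfall with saline will prompt a review of the solution and volume. We will advance the candidate that best improves retention without a meaningful baseline deficit relative to saline.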